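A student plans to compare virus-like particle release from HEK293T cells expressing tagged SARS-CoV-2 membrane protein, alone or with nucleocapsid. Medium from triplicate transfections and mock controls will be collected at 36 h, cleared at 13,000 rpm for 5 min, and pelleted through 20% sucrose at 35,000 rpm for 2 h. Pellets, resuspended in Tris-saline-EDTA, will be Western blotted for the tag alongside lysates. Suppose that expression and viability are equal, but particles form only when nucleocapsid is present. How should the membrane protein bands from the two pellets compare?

The comparison depends on whether the spins recover particles and whether membrane protein can reach the pellet by another route. A roughly 100 nm particle sediments at several hundred Svedbergs. Your clearing spin, about 16,000 g in a microfuge for five minutes, should remove cells and large debris while costing perhaps a tenth of the free particles or less. The second spin, roughly 150,000 g in a typical rotor, would pellet them from medium in about half an hour. Two hours leaves reasonable room for the more viscous cushion, whose density of about 1.08 g/ml is well below the particles' roughly 1.18.

Exosomes are similar in size and, at roughly 1.10–1.19 g/ml, many will cross that cushion too. Your mock cannot reveal their contribution, because it contains no tagged protein. What matters, though, is how much membrane protein they carry. This protein resides mainly in the Golgi and the ER–Golgi intermediate compartment, so its entry into exosomes should be incidental, whereas an assembled particle packs in something like a thousand copies. To obscure the difference, vesicles would have to export several times as much as the particles do. Even an equal contribution would leave a twofold difference, and a minor one is more likely. With expression and viability equal, vesicle and debris background should also be similar in both conditions, so the membrane-only sample measures it for you.

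You should see a clearly stronger membrane protein band in the pellet from cells coexpressing nucleocapsid, with a faint or absent band from membrane protein alone. The lysate bands should match, and the mocks should be blank. A faint membrane-only band would be compatible with vesicle background and would not by itself show particle formation. The student can compare pellet-to-lysate ratios on unsaturated exposures as planned.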